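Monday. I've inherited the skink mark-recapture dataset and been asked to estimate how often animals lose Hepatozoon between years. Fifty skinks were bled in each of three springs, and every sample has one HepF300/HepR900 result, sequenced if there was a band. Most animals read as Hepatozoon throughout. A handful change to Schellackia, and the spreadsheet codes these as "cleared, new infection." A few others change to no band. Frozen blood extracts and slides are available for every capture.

Before fitting anything, I need to ask what a skink would look like if it kept Hepatozoon and gained Schellackia. These primers preferentially amplify eimeriorinids in a mixture, although Hepatozoon is their design target. I could get a pure-looking Schellackia trace, exactly what has been coded as clearance. Repeated sampling doesn't rescue me, because each visit uses the same primers.

So my first job is to recode every Schellackia capture as Hepatozoon undetermined. With so few apparent losses, even a couple of false ones would distort the rate.

Next I'll retest those extracts with the hemogregarine-specific HEMO pair and look through the matching slides. Gamonts would show that a hemogregarine was still there. Seeing none won't change the code, since I need an independent molecular negative to enter "not detected."

The changes to no band could just be infections growing lighter, so I want melt-curve qPCR on the whole archive. I'll normalize to 10 ng/µl, use a plasmid series of 5 to 500,000 copies, and draw the cutoff where replicate differences first exceed one cycle. My own controls will fix the expected melting temperatures, and I'll verify any second peak by sequencing. Mixed samples stay out of the intensity trajectories because both amplicons add signal.

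Then I'll line up the methods by capture and parasite, taking any verified positive. For each spring, detected prevalence will span P/50 to (P + U)/50, where P is positive and U is still unresolved. Unresolved captures enter the loss model as unknown. I also can't treat a return to Hepatozoon as proof that Schellackia has gone, since every method misses some.

The masking rests on little evidence, and I don't know its strength. I'll amplify some known mixtures to see how it behaves in our hands.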